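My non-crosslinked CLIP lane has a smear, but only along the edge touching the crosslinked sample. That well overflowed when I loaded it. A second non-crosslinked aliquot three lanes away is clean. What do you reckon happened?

Almost certainly some crosslinked sample spilled into the neighbouring well. Real background would span the lane's width and should also appear in your other non-crosslinked aliquot.

If the crosslinked lane looks as expected, carry on:

1. Use the clean, distant lane as your negative control, and note the overflow with the image.
2. Leave the contaminated lane out of quantification and library preparation. Cut your sample with a fresh blade, staying within its own lane, and expect slightly less yield.
3. Next time, leave an empty lane between samples and load slowly with gel-loading tips, keeping to about 20 µl in a 1 mm, ten-well mini gel.

I'd only rerun it for a publication image, or if the spill also reached a different sample you plan to sequence.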